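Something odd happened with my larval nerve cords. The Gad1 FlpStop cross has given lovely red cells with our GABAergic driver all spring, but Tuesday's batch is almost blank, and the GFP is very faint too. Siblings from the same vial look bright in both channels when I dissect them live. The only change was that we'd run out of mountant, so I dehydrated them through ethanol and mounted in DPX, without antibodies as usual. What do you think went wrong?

The ethanol dehydration and DPX almost certainly quenched your fluorescent proteins. GFP and tdTomato both lose much of their native fluorescence under those conditions, and the bright live siblings show that the cross is fine.

Dissect more larvae, fix in 4% formaldehyde for about 20 minutes at room temperature, wash in PBS and use an aqueous mountant. Until your usual one arrives, 80% glycerol in PBS at about pH 8 will do, ideally with 0.5% n-propyl gallate as an antifade. Let the cords equilibrate in it for 30 minutes or so, use a spacer to avoid squashing them, seal the coverslip and image within a few days. Looking at one cord in PBS before mounting will confirm that the signal survived fixation.

If you want DPX for its clearing or permanence, stain first with anti-GFP and anti-DsRed, which recognises tdTomato. Use secondaries with stable dyes such as Alexa Fluor 488 and 568, and postfix before dehydrating.

I wouldn't score Tuesday's batch, because blank cells could well have recombined. If those samples are irreplaceable, you could soak off the coverslips in xylene, rehydrate through graded ethanol and try antibody staining, but recovery is uncertain and fresh dissections will be quicker.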